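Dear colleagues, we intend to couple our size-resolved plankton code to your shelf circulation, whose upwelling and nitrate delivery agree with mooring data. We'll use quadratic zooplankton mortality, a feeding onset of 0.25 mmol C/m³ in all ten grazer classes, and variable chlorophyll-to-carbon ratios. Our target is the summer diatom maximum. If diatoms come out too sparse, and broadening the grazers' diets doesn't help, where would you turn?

Most people would suspect weak upwelling, but the mooring agreement covers that. We would turn to the one number that decides when consumers of every size start eating. An equal safe allowance for all prey tends to profit whichever can live on the least resource.

In your case those are the smallest cells, which are probably escaping too much grazing. They can outweigh diatoms even on the shelf, with believable chlorophyll, while you spend weeks adjusting diets to little effect.

Replace the shared onset with one that increases with grazer volume, which can let diatoms take over the coast. Support is limited to one regional model, so keep your present run as a control. Use T = 0.012·V^0.27 mmol C/m³, with V in µm³, and base ingestion on preference-weighted prey above T. Try 0.025 as the coefficient too, and compare summer biomass by group with shelf samples before tuning anything else.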